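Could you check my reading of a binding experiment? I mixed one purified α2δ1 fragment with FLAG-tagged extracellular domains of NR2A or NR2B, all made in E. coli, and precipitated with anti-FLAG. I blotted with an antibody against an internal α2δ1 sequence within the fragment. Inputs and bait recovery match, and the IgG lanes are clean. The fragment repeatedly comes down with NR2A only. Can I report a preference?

A hasty verdict would wrongly dismiss your empty NR2B lane as an antibody artifact. That worry belongs to tissue or mammalian cells, where partners may bind differently glycosylated α2δ1 pools and one antibody can miss a pool. There you would probe both the α2 N terminus and δ1. Your fragment comes from E. coli, so both baits met the same unglycosylated protein. Keep your antibody. Measure unsaturated bands, subtract the IgG background, and divide by recovered bait. Report a preference for NR2A, limited to these isolated domains under your conditions.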